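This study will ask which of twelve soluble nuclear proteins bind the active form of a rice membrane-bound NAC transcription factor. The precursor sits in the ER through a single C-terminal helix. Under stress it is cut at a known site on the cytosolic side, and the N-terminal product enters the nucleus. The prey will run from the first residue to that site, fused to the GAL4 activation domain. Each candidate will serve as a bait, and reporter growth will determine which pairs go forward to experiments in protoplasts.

A two-hybrid result describes the particular form of a protein that was cloned, so the construct must represent the form under study. This matters for anchored precursors. Lettuce LsNAC069 interacts selectively in GAL4 assays with its tail intact, and loses those interactions without the anchor region. A study of the rice precursor would call for anchored and deleted preys side by side, in case it behaves similarly.

Our question concerns the cleavage product, which has already left its helix behind when it reaches the nucleus. A prey ending at the known cut is therefore the protein of interest, and the usual soluble design applies.

1. We will sequence the prey to confirm an in-frame, N-terminal activation domain and a stop codon immediately after the last residue of the released product.
2. We will test every bait with empty prey vector. Any bait that activates the reporters alone will be redesigned before its pair is scored.
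3. We will test the prey with empty bait vector and an unrelated bait, and include a known interacting pair to check the media.
4. We will spot three independent transformants per pair on medium that selects only for the plasmids, and on media that also select for the histidine and adenine reporters.
5. We will call a pair positive when it grows reproducibly on both reporter selections and its negative controls do not. Growth on histidine selection alone will be recorded as provisional.
6. We will blot for both fusions. A negative with a missing protein will be uninterpretable, while one with both proteins present will be reported as no detected interaction with the released form.
7. We will examine positives by co-localization and reciprocal co-immunoprecipitation in protoplasts, using the same construct boundary.

All twelve candidates will be tested against the prey that ends at the cleavage site.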